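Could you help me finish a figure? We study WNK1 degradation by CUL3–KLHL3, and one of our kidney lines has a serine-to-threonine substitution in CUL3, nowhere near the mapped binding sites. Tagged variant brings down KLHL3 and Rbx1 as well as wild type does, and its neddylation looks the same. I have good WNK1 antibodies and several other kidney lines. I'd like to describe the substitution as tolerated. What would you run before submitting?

"Tolerated" could be entirely wrong, because a properly assembled ligase may still fail to pick up WNK1. Even a small scaffold change can apparently weaken the adaptor's grip. That idea rests on little evidence, from another substrate, so I would test it this way.

1. Find a nonsaturating dose at which wild-type CUL3 clearly reduces WNK1. Compare variant and empty vector there, matching cullin and KLHL3 expression.

2. Give priority to a KLHL3 pulldown from those three conditions, scored as WNK1 per recovered KLHL3. Add proteasome inhibitor shortly before lysis and check inputs, since excess WNK1 can make poor binding look adequate.

3. Just as importantly, silence CUL3 and KLHL3 individually across your lines and confirm the knockdowns. If WNK1 accumulates in wild-type lines but not the carrier, its ligase is probably already ineffective.

4. Support any difference with half-life, ubiquitination and mRNA measurements, a degron-mutant control and wild-type rescue. Investigate ubiquitin transfer if degradation fails despite normal binding.

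If the first three match wild type, write "tolerated for WNK1 degradation."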